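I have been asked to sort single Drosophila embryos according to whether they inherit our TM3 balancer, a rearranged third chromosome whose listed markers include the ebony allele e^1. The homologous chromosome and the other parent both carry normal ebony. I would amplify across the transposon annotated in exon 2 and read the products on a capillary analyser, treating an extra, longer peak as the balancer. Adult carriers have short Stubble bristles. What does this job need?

Everything rests on that longer peak existing. In Bloomington e^1 stocks #1658 and #8443, amplification across the site gives approximately the wild-type size, although findings vary between labs. Whether balancer copies behave likewise is unsettled. If ours does, I would record carriers as non-carriers.

I can't use TM3 homozygotes as a reference, so I'll compare Stubble adults with their normal-bristled siblings, using my planned primers and the same analyser. I'll include a reaction without DNA, and clean up and repeat if it gives a product.

If carriers have a distinct trace, I'll keep the design. If the traces match, my first things to try are repositioned primers or a primer within the transposon. After that I'll look for a sequence polymorphism specific to the balancer. Any replacement must sort those same adults correctly.

The e^11 allele, whose deletion shortens its product by about 500 bp, would serve if I merely needed an ebony mutant, but it won't track this chromosome. I'll run the adults first and collect embryos once carriers are recognisable.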